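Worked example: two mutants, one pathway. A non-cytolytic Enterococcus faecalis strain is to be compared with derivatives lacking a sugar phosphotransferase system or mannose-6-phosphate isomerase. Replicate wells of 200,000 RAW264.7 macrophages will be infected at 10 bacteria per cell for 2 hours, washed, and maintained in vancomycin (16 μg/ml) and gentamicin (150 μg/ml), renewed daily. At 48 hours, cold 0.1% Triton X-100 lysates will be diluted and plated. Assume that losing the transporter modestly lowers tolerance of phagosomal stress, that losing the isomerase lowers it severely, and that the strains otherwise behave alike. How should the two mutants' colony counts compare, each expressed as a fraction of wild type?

Let's write each final count as the number of bacteria taken up, multiplied by their net survival and by their recovery on the plate. We add two million bacteria per well. Since the strains otherwise behave alike, uptake and recovery from dilute Triton cancel when we divide by wild type, leaving relative intracellular survival.

Could 48 hours be so late that both mutants disappear and look identical? E. faecalis persists well in macrophages over this period. As a rough illustration, if a tenth of the inoculum enters and only a hundredth of that remains, we still have 2,000 wild-type colony-forming units per well. A modestly impaired mutant would be readily countable. The severely impaired one might approach the detection limit, but that would give us an upper bound without hiding the order.

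Could the antibiotics be doing the killing? Gentamicin does enter macrophages by pinocytosis during long exposure, and 150 μg/ml may depress absolute counts. To erase the comparison, though, it would have to nearly clear all three strains or overwhelm their differences in stress tolerance. Enterococci are intrinsically rather resistant to aminoglycosides, acidic compartments weaken gentamicin further, and vancomycin enters cells poorly. A shared additional loss should largely cancel in our ratios.

We might also lose heavily infected macrophages, exposing their bacteria to the drugs and penalizing the best survivor. With a non-cytolytic strain, a moderate inoculum and daily fresh medium, that selective loss is unlikely to rival a severe survival defect.

We should therefore expect both fractions to be below one, with the transporter mutant modestly reduced and the isomerase mutant much lower. Sharing a pathway does not require equal phenotypes, and this assay should preserve the assumed difference. The order is wild type, then transporter mutant, then isomerase mutant, although the assumptions do not fix the numerical fractions.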